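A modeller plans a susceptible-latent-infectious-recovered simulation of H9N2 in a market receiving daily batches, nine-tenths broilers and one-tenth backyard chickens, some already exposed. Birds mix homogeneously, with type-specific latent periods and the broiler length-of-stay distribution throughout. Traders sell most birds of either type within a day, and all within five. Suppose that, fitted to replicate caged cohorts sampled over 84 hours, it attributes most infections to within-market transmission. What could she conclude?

Let's start with what this kind of model was built for: a well-mixed population whose members stay long enough to pass through infection. Our market turns over in about a day, so sale competes with latency. But she has included daily arrivals, departures and prior exposure, so birds sold while latent never transmit in the simulation. The cages, followed for 84 hours, supply the infection rates, and the stay distribution limits how long those rates apply.

Next we should ask whether backyard chickens can borrow the broilers' length of stay. If they lingered for weeks, a small intake could become a large resident source. Here both types mostly leave within a day and all leave within five. As a rough test, let's double the backyard mean stay. Their share of bird-time goes from 10% to 18%, and total bird-time rises by only 10%. Their infectious time could rise more than proportionally, because more would outlast latency, so backyard-specific estimates could move. But longer stays would add local transmission, while shorter stays would remove only part of a minority's contribution. Neither is likely to overturn a clear majority.

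We also inherit homogeneous mixing, although real birds sit in separate cages and stalls. Shared air, handlers and equipment make that a reasonable first approximation, and the cohorts measure acquisition under market conditions. It would mislead if those cages were unusually exposed, but nothing given suggests that. It mainly limits what we can say about particular stalls or routes.

So she can conclude that, under the fitted model, most infections are acquired inside the market, which amplifies the virus despite rapid turnover. The shared stay distribution is a reasonable simplification. Exposed arrivals may still seed that spread, so the result supports measures against within-market transmission without showing that upstream control is unnecessary.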